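# Choosing a buffer for ensilicating acidic proteins

An acidic protein can give essentially no powder when ensilicated in the standard 50 mM Tris at pH 7. Even when it is fused to a basic domain, almost the whole batch can pass through the collection filter.

When Tris fails, use 50 mM glycine at pH 7.4. This gives nearly complete capture of Ag85b and its near-neutral fusion to Sbi III-IV. Both retain native-like secondary structure after release, and the fusion stays active in vitro. Ag85b alone shows slight fragmentation, and its activity isn't established.

Weak attraction between the protein and negatively charged silica may explain the failure. Glycine may help silica grow, or its weak buffering may simply let the reaction pH fall. The same behaviour shouldn't be assumed for other proteins or silica recipes, so treat a low isoelectric point as a warning sign rather than a cutoff.

In any system, visible precipitate does not prove protein capture. For the fusion in Tris, 20 mM magnesium chloride increases precipitate but leaves most protein behind. Use 20 mM calcium chloride as the fallback instead. It captures most of the fusion and preserves activity, but leaves more behind than glycine, and its scale-up performance and heat protection aren't established.

The following is a workable procedure:

1. For an untested acidic or near-neutral protein, set up duplicate 1 mL trials in each buffer, with protein-free blanks. Add prehydrolysed tetraethyl orthosilicate at 1:50 to protein at 1 mg/mL, then measure the pH.
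2. After one hour, centrifuge at 14,500 × g and wash with 200 µL of water. Assay both liquids for protein against buffer-matched standards.
3. Scale up the condition that leaves the least protein behind, reproducing its reaction pH. Confirm that a 0.7 µm filter retains the particles before committing the batch, and assay the filtrate during collection. Dry the retained material for 24–48 hours.
4. Release 1 mg of powder for one hour in a mixture of 50 mM Tris at pH 7 and 190 mM sodium fluoride at pH 2.9, starting with 0.5 mL of each. Acidified fluoride requires hydrofluoric acid precautions.
5. Exchange the buffer, compare recovery with input, and confirm that the protein is intact and active.

Keep Tris for any protein that it captures and that is released intact, whatever its isoelectric point. The basic fusion partner alone is one such protein. If Tris leaves substantial protein behind, switch to glycine. If neither works, try calcium in Tris or a pH series.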